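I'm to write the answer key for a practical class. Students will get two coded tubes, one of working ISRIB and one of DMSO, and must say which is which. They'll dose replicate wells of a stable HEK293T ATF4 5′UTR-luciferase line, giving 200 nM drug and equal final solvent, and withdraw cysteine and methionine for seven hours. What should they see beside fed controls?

Solvent effects would be most people's first concern, but both treatments deliver the same amount of DMSO.

I do notice that we're reading a surrogate under conditions where it can part company with its target. With this starvation, ISRIB can flatten the reporter while endogenous ATF4 falls only partway, perhaps because the reporter has so little range. That misleads anyone who turns the light signal into a statement about how much protein remains.

My students only have to identify a tube. Whether ATF4 protein falls completely or partly, the tube that prevents the luciferase rise is the one containing ISRIB, so the plate reading is enough.

The key will predict a modest rise over fed controls with DMSO, and a signal near the fed level with ISRIB. Students should average their replicates and name the tube giving the lower signal as the drug.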